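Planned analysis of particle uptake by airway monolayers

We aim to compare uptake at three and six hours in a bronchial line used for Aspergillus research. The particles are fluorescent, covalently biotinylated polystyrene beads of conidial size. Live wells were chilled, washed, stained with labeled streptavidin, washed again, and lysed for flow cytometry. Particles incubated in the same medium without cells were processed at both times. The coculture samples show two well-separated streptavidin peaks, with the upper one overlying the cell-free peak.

These signals arise because streptavidin binds exposed particles but cannot cross an intact plasma membrane. A dim particle can be read as internal provided that external particles keep their ability to stain.

That condition can fail when living conidia are stained with calcofluor white. Epithelial cells suppress their metabolism, and they can stain weakly while still outside, probably because germination stalls. Cell-free gates then exaggerate uptake, and position must be scored in confocal z-stacks with a membrane label.

Our particles are polystyrene, with binding sites attached during manufacture. They have no metabolism to suppress and no wall to develop, and the upper coculture peak sits where the control predicts. We will therefore use the standard flow analysis.

We will select single beads by scatter and their own fluorescence, then set the streptavidin gate from the corresponding cell-free sample. Uptake will equal 100 × negative beads / all recovered beads. We will average wells within each independent experiment and compare the two times, reporting percentages of cell-associated beads because washing removes the rest.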